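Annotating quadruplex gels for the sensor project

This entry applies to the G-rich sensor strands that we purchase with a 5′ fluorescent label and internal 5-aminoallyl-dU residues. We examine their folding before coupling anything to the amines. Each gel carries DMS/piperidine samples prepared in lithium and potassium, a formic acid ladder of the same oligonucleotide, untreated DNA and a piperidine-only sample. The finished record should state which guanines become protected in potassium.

1. Add every aminoallyl-dU (X) to your expected bands, reading the ladder as A+G+X and the DMS lanes as G+X. Unlike thymine, X cleaves in both reactions. Each one overlooked pushes higher assignments one purine or guanine toward the 3′ end.

2. Confirm the pattern for a new design by probing its thymine equivalent, which should lack X bands. The limited evidence comes from enzymatically made DNA, although synthetic strands probably behave alike.

3. Start numbering at an easily recognised cluster, because the bottom band may not be the first cleavage product. Residue n yields a fragment of n−1 nucleotides.

4. Consult the sequence for every band common to the ladder and lithium lane, since either G or X could produce it. Keep X on the list even if the piperidine-only lane is clean, as treated samples may still cleave there.

5. Record 1 − (potassium intensity / lithium intensity) for guanines only, using background-corrected values normalised to lane totals. Flag X separately, because including it can make a protected tract appear accessible.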